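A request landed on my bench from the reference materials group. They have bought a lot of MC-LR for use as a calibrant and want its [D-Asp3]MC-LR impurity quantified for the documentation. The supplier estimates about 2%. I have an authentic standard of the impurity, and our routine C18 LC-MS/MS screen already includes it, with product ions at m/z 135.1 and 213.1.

At this level, even a trace of something else would distort my answer. MC-LR may bring along isomers demethylated on the Adda backbone, and our screen could count them as [D-Asp3]MC-LR with retention and ion ratio both looking right. I need ions that reveal which methyl is absent. I'll measure 981.5 → 539.3, confirm with 375.2, and check resolution from [Dha7]MC-LR, which also yields 539.3. I can't assume this lot contains the Adda isomers, so I'll look under the peak for their fragments, offset by 14 Da: 553.3, 361.2 and 585.3.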